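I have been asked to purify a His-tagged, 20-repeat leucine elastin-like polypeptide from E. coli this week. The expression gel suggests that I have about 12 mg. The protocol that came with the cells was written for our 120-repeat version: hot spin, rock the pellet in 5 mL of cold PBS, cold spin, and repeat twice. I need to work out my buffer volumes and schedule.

That volume would put me at 2.4 mg/mL, far above the rough 0.4 mg/mL level where cycling this chain becomes unreliable. The long version is a poor guide. A short leucine chain can assemble around 15–20 °C and still be aggregated at 5 °C, so after gentle rocking I could spin my product into the waste.

My priorities are brief warming and sonication before the cold spin. Lysis in 8 M urea followed by metal-affinity purification should let me get by with one cycle. I will warm just until aggregates form, spin immediately and put the tube straight into ice, since even the bench counts as warm. Twelve milligrams needs over 30 mL, so I will use 40 mL throughout. Once the pellet is in ice-cold PBS, it gets 30 minutes in an iced sonication bath.

Other labs report mixed results, so I should check my own batch. I will spin an aliquot cold and run both fractions on a gel. If product is still pelleting, I will add cold buffer and sonicate again.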